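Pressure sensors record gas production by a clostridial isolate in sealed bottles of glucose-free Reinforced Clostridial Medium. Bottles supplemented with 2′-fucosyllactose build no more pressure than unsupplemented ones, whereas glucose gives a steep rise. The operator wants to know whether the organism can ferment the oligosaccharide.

Extra gas requires both suitable machinery and conditions in which it operates. Glucose bypasses the oligosaccharide machinery, so flat pressure leaves either requirement in doubt. Therefore, vary the conditions and measure consumption directly: add bottles of yeast-Casitone medium and assay residual 2′-fucosyllactose in both sets. On limited evidence, yeast-Casitone can reveal clostridial use that the original broth hides.

Cleavage also requires enzyme and sugar to meet. Hence a GH95 fucosidase gene implicates the medium mainly when secretion is predicted or a fucosyllactose transporter accompanies it. Look for both before preparing further media.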